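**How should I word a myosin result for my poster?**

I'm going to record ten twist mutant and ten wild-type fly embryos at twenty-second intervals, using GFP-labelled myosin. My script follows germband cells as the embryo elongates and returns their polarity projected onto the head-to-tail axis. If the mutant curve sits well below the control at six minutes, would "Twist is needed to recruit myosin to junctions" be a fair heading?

That curve alone cannot support the heading. Your script multiplies polarity strength, A, by cos(2δ), where δ is the angle off the body axis. Cells lying 30° off get half marks with all their myosin intact.

During early Drosophila germband extension, this dependence on direction widens the difference between wild type and twist. Strength itself shows no clear gap, apart from a brief, slightly quicker rise in wild type. The picture is mixed across labs, so see what your embryos do.

Synchronise the movies to extension onset, drop pixels within 2 pixels of cell corners and computationally unstretch elongated cells. Take the amplitude and phase of the period-2 Fourier component of intensity around each outline. Crucially, obtain A cell by cell before averaging. Plot A, its rate [A(t + 1 min) − A(t − 1 min)]/(2 min), and unsigned δ, using embryos as replicates.

If A or its rate differs, measure myosin density on back-to-belly junctions before claiming recruitment. If the gap narrows and the angles differ, put alignment in your heading and show confidence intervals for A.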